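Dear Student,

A mouse's knees can shine on a PET scan with few of the injected cells inside them. The cells were loaded with radioactive zirconium, some died, and the liberated metal lodged in bone. The image faithfully locates the metal, while overstating how many cells travelled there.

Living cells can also wear another's badge. Human natural killer cells collect CD3, normally the signature of T cells, while touching activated T cells in culture, and standard analysis then misfiles them. In each case the marker has parted company with its owner. Now consider your proposal.

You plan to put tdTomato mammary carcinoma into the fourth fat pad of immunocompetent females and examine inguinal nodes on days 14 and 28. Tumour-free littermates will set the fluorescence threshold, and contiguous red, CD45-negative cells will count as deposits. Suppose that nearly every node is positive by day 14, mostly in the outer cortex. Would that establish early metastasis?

You would be dating the arrival of cells from the arrival of their marker, which may travel ahead of them and stay. Your tdTomato is the zirconium, and the node has both a place to store it and cells that will be misnamed for wearing it. Metastasis would look earlier and commoner than it is. Tumour-free littermates cannot warn you, because they have no label to shed.

The particular fact you need is that follicular dendritic cells accumulate tumour-derived tdTomato regardless of metastasis. They form contiguous, CD45-negative networks in the cortical follicles, satisfying every part of your definition.

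Please cut at least three separated levels per node and stain for CD21/35 and IgD. Discard signal that follows CD21/35-bright networks within follicles, and use CD169 on adjacent sections to recognise macrophages holding debris. Call a node positive only for intact, nucleated, reporter-filled cells lacking these markers. Record tumour weights, and make any comparison between groups at matched primary size.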